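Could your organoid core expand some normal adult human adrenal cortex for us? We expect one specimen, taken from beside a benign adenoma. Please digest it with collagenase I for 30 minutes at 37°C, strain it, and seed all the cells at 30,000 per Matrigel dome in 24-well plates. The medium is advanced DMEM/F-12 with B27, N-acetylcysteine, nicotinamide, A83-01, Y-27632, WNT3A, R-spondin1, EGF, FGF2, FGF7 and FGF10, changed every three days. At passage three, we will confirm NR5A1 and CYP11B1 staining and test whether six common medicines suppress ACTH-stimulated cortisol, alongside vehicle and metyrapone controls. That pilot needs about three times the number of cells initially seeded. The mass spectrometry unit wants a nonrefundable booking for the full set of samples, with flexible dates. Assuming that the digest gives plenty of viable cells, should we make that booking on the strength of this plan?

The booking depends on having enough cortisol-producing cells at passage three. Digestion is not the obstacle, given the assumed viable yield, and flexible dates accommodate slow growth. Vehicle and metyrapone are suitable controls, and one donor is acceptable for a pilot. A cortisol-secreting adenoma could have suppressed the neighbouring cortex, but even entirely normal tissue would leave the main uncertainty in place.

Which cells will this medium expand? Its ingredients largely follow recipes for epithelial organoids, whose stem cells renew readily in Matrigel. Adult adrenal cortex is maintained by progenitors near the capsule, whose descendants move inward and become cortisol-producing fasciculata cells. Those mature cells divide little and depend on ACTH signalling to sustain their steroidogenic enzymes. If few of the cells can found an organoid alone, is a dome the right place for them? They may need to gather together instead, which a gel could hinder. That explanation is only probable, but the outcome has been observed experimentally in cultures of this tissue, albeit from few donors. Adult adrenocortical cells in Matrigel tend to grow adherently and are mostly lost at passaging. In suspension, with this same medium, they assemble, expand until about passage three and still respond to ACTH.

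The booking should therefore not be made on the dome plan, which risks consuming the only specimen. The strained cells should be seeded without matrix at 30,000 per well, in 24-well plates coated with 1.6% Pluronic F-127 in PBS for two hours at room temperature and washed twice with PBS. Medium changes must retain the floating aggregates, and the pilot should run no later than passage three.

Counts at each passage will reveal whether the culture is gaining cells, and an early ACTH test on a spare well will show whether the cortex is suppressed. Payment can follow when both are satisfactory.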